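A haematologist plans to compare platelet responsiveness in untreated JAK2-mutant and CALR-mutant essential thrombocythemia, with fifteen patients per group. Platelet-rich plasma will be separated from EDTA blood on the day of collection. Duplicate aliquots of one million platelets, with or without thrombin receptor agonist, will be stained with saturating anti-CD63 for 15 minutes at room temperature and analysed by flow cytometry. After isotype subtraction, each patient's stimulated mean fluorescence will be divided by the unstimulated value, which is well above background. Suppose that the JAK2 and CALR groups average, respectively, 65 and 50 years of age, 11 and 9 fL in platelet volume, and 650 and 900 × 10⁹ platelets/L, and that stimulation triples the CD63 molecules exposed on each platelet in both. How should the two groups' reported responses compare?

With saturating antibody, isotype-subtracted fluorescence is proportional to the number of CD63 molecules exposed per platelet. The JAK2 platelets are larger, so could their extra membrane make them look more responsive? For similar shapes, a volume ratio of 11 to 9 gives roughly 14% more surface area, which could raise their raw fluorescence. However, each patient's stimulated value is divided by the resting value from the same platelet population, so any size factor appears in both and cancels. For illustration, a rise from 114 to 342 units gives the same ratio as one from 100 to 300. Resting signals are well above background, so the denominators are stable.

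The difference in circulating count does not enter the result, because aliquots contain equal platelet numbers and fluorescence is measured per cell. Age could matter only by changing the fold increase itself, which is three in both groups.

The two groups should therefore report the same response, about a threefold increase in CD63 fluorescence, differing only by measurement scatter.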